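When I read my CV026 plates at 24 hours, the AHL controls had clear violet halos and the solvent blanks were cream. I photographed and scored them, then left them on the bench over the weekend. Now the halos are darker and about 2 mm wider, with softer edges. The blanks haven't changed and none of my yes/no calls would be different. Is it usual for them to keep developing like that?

Yes, that's entirely usual. CV026 keeps growing and making violacein at room temperature, and the pigment accumulates, so the halos darken. Meanwhile, the AHL carries on diffusing and induces cells a little farther out, which gives the extra width and softer edges. With the blanks still cream and your calls unchanged, there is nothing to repeat.

Use the 24 hour scores and photographs as your result, and keep the same reading time in future runs, especially if you compare diameters. If you want to keep plates for another look, seal them and put them at 4°C to slow further development.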